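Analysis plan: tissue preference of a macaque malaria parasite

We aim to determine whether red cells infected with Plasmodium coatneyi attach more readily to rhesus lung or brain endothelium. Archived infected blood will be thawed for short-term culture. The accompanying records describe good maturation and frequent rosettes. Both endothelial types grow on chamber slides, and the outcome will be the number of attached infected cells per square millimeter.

The conventional choice, briefly adding purified mature parasites, risks false negatives. In rosetting P. falciparum, purified cells aggregate, and unpurified ones are probably shielded by their partners. We will instead leave unpurified rings on each monolayer overnight without heparin, allowing contact ahead of rosette formation. To preserve weak attachments, slides will sit inverted on supports in warm, bicarbonate-free RPMI for 30 minutes while loose cells fall. Findings are inconsistent even for falciparum, so before comparing tissues, the operator must confirm maturation by smear and pilot both starting stages alongside binding and nonbinding controls.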